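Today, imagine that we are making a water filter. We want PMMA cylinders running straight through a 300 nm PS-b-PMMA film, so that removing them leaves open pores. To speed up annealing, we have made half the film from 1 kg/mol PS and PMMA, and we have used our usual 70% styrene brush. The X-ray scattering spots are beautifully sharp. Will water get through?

Sharp spots show order, but cylinders can be well ordered lying down. Expect that here, although this brush stands neat cylinders upright. Short chains probably gather at the substrate, and horizontal cylinders let PS cover the PS-rich brush. Lamellar blends instead mostly stand upright, even through 300 nm, giving both homopolymers access. The evidence is narrow, so check before etching. Follow the primary peak, q*, from low loading, look for a dominant in-plane peak near 0.87q*, which signals horizontal cylinders, and image a cross section.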